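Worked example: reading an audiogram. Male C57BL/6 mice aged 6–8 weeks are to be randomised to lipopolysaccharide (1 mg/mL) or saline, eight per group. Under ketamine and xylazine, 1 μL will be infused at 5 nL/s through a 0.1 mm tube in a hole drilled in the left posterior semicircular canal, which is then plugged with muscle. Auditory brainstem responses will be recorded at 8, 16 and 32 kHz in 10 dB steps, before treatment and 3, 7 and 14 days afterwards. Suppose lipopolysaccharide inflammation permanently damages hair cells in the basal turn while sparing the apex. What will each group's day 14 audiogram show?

Surgery could raise thresholds by itself, since 1 μL is comparable to a mouse's entire perilymph volume. However, delivery takes 200 seconds, fluid can escape through the cochlear aqueduct, and the canal approach leaves the cochlea unopened. Any lasting shift is probably 10 dB or less and shared by the saline group, whereas substantial hair cell loss should cost roughly 30 to 50 dB.

C57BL/6 mice also lose high-frequency hearing with age, which could use up your measuring range. These will be only 8 to 10 weeks old at the end, so 32 kHz thresholds should generally remain well below a typical 90 dB ceiling. Pronounced loss there usually comes later.

At day 14, the saline group's left-ear audiogram should therefore lie near baseline, most sensitive around 16 kHz, with perhaps a small rise at 32 kHz. The lipopolysaccharide group should show a persistent high-frequency loss, with thresholds raised by several 10 dB steps at 32 kHz, a smaller or absent shift at 16 kHz depending on how far the damage extends, and near-normal thresholds at 8 kHz, which maps to the spared apical region.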